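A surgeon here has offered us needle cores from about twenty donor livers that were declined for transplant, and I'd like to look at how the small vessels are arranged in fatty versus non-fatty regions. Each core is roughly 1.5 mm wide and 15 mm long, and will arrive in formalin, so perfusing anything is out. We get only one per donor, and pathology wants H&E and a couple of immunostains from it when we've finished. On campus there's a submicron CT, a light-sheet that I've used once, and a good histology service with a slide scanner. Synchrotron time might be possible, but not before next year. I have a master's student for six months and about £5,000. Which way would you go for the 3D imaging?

I'd try the submicron CT on unstained, paraffin-embedded cores first. That leaves pathology an ordinary block, and fat shows as vacuoles alongside the vessels. Expect to trace portal and central veins, but treat sinusoids as uncertain, since they often collapse in biopsies and liver contrast in wax varies between laboratories.

Fix for about 24 hours, process the cores straight between sponges, and embed with minimal wax and no bubbles. Take an overview at 4 to 5 µm voxels, then scan one fatty and one non-fatty region at about 1 µm. Start around 40 to 60 kV, with some propagation distance, phase retrieval and drift correction, and allow several hours or more per region.

Pilot two cores through to immunostaining, comparing slices with sections, before committing the rest. Get a quote first, because forty long scans could swallow your budget. I'd allow roughly £3,000 for CT, £1,500 for histology and the remainder for repeats. Segmentation will take most of the student's time, so ten well-analysed donors may be enough.

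If contrast is poor, try freeze-drying fixed, unstained tissue, since air outlines sinusoids better than wax. Scan it dry, then rehydrate and embed for H&E and immunostains. It can lose a third of its length, so diameters won't be native. It may not suit fatty liver or every antibody, so check offcuts against routinely processed tissue first.

If the vessels still don't show, cut 50 to 100 serial sections at 4 µm, stain and register the slide scans, reserving pathology's sections first. CD34 labels portal vessels but misses most normal sinusoids, so test CD31 too.

Light-sheet could show sinusoids better, but autofluorescence, antibody penetration and clearing make it a gamble on single cores. Any tissue left in the blocks can go to the synchrotron next year.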